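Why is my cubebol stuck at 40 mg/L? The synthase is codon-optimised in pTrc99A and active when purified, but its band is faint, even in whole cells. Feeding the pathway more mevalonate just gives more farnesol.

Your best bet is that too little synthase is being made, which can happen under trc even with a codon-optimised gene. The extra farnesol means FPP is accumulating and being hydrolysed by host phosphatases, so precursor is already in excess. A faint band in whole cells argues against inclusion bodies as the main problem.

I would move the synthase to a T7 vector such as pET, keeping the upstream pathway moderately expressed on a compatible plasmid. You need a DE3 host to supply T7 RNA polymerase. Some synthases gain a lot and others little, so run your trc construct alongside in the same host. Compare them at 0.1 and 0.5 mM IPTG, at 25 to 30 °C under 10% dodecane, looking for a stronger band and a higher ratio of cubebol to farnesol.

Translation initiation may also be poor, as codon optimisation can leave the ribosome binding site buried in mRNA structure. Check that the start codon sits about 5 to 9 bases from the Shine-Dalgarno sequence, since cloning downstream of the NcoI site in pTrc99A can leave it poorly placed. If the band stays faint, make three or four stronger ribosome binding sites designed against your coding sequence, and recode the first 10 to 15 codons to be AT-rich. In parallel, try an N-terminal MBP or SUMO fusion, which supplies a well-translated start and often improves stability.

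The next possibility is degradation. Block translation with chloramphenicol, or another inhibitor your strain is sensitive to, and blot for your purification tag over two hours. A fading band points to turnover, so induce at 20 °C, keep the fusion or try BL21(DE3), which lacks Lon. A faint but steady band points back to synthesis.

Plasmid loss is also worth excluding because ampicillin is quickly destroyed in dense cultures. Plate harvest samples with and without antibiotic. If many cells have lost resistance, use fresh transformants and carbenicillin, or change to a kanamycin marker.

If the band improves but the titre does not, fuse the synthase to FPP synthase through a short flexible linker or screen another cubebol synthase. Meanwhile, return mevalonate to the lowest level that sustains your titre, since surplus prenyl diphosphates stress the cells and favour non-producers.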